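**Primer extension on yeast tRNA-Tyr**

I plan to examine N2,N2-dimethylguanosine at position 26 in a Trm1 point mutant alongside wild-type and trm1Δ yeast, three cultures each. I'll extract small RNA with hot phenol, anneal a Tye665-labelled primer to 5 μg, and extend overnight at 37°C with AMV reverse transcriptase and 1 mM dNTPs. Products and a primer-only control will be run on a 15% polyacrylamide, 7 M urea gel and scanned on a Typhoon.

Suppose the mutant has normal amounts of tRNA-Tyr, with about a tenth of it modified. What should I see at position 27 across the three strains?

You should see a strong stop at position 27 in wild type, little or nothing there in trm1Δ, and a faint band in the mutant at roughly a tenth of the wild-type intensity.

Dimethylation of G26 disrupts normal base pairing, so AMV reverse transcriptase usually stops after copying nucleotide 27. Wild-type tRNA-Tyr is almost fully modified, and most extensions end there. In the deletion strain, the enzyme continues toward the 5′ end, finishing there or at a later obstacle. About nine tenths of the mutant's molecules will behave the same way, so its longer products should look much like those of trm1Δ.

An overnight reaction with 1 mM dNTPs might allow some bypass of the modified base. To erase the pattern, though, bypass would have to be very efficient, and dimethylguanosine is a strong block to AMV. A modified molecule also has the same chance of being bypassed whichever strain made it, so modest read-through weakens the wild-type and mutant bands proportionally. Five micrograms of small RNA should contain roughly a few picomoles of tRNA-Tyr, leaving a tenth well within fluorescent detection.

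For each lane, divide the position 27 signal by that signal plus all longer products, subtract the trm1Δ background, and normalise to wild type. Your three-culture averages should be about 1 for wild type, 0.1 for the mutant and 0 for the deletion.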